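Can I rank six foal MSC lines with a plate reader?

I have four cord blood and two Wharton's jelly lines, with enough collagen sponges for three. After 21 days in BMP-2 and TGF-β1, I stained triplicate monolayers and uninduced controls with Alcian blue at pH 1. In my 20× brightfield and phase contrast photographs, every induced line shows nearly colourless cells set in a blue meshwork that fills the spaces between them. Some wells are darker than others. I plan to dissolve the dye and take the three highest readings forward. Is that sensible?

Best answer: Yes, go ahead. Extraction misleads when some lines hold the blue inside their cells. Such lines can read as high as good ones yet make little cartilage in 3D, so location has to be settled before quantity. Your photographs settle it. The cells are nearly colourless and the blue lies between them in all six lines, so the dye you dissolve will come overwhelmingly from deposited matrix.

1. Save the photographs with their well identifiers, since you cannot retake them afterwards.
2. Rinse all wells in the same way until the washes are clear, then drain them fully.
3. Add an equal volume of 6 M guanidine hydrochloride to each well, enough to cover the layer. Seal the plate and rock it overnight at room temperature, then check that the colour has left the layer.
4. Transfer equal volumes to a clear plate and read at about 620 nm against a guanidine blank. Dilute any sample beyond the linear range and multiply back by its dilution factor.
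5. For each line, subtract the mean uninduced absorbance from the mean induced absorbance. Keep the lines that exceed their controls consistently across replicates.
6. Rank those differences and take the top three. Treat gaps smaller than the scatter among triplicates as ties. Cord blood is a reasonable tiebreaker for foal lines, but a Wharton's jelly line that clearly deposits more matrix has earned its place.
7. After 28 days in the sponges, confirm with safranin O and type II collagen protein, and check for type I collagen and mineralisation.

A monolayer ranking is still only a screen, so the sponges have the last word. If you can find a few extra, seed one of the rejected lines as well to see whether the ranking holds in your hands.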